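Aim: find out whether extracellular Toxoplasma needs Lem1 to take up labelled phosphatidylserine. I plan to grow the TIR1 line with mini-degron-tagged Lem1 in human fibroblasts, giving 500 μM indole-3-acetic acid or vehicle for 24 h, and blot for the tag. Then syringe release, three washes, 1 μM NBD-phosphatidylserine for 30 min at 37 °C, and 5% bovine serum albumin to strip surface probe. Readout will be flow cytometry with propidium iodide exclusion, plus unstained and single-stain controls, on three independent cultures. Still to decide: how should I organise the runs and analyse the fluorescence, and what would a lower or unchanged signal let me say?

NBD-phosphatidylserine inserts into the outer leaflet, and albumin extracts whatever stays there, so the remaining fluorescence in propidium iodide-negative parasites reports internalised probe. Auxin should remove degron-tagged Lem1 well within 24 h. Could it return once auxin is washed out? That would require new synthesis, assembly with its flippase and delivery to the surface in roughly an hour outside the host, so substantial recovery is unlikely.

I'll split each culture into auxin and vehicle arms and process them together, matching parasite numbers and timing. Each run will include the blot and the untagged TIR1 parent with and without auxin. After labelling, samples will be chilled, stripped and read promptly at fixed settings.

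Compensation comes from the single stains. I'll gate on parasite scatter, singlets and propidium iodide exclusion, then take the median NBD fluorescence minus the unstained background. Each culture gives one auxin-to-vehicle ratio, so n is three. I'll show all three and calculate a confidence interval from the log ratios.

A consistently lower signal, with Lem1 depleted and the parent unaffected, would mean that extracellular parasites need Lem1 for normal uptake of this probe. That fits a role as a flippase partner, without showing that Lem1 carries the lipid itself. An unchanged signal with a tight interval would mean that uptake over 30 minutes tolerates this degree of depletion, because Lem1 is dispensable, another route compensates or a small residue suffices.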